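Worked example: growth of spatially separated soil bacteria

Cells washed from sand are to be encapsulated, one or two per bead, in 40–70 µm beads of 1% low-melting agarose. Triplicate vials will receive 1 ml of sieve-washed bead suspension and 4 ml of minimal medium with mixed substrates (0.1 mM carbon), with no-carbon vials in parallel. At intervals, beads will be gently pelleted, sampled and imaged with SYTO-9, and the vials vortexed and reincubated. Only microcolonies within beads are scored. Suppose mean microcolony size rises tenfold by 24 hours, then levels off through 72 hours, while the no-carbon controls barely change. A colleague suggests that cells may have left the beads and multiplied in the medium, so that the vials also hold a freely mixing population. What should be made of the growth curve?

The curve can be read as substrate-dependent growth inside the beads, with microcolonies enlarging tenfold and growth essentially complete by 24 hours.

For escaped cells to create that rise, they would have to be scored as microcolonies. Cells in the medium are not scored, and the pores of 1% agarose, roughly a few hundred nanometres across, largely prevent bacteria from moving in or out. Sieve washing removes most free cells at the start, and tenfold growth from one or two founders gives only about 10 to 20 cells, far too few to burst a 40–70 µm bead.

Some colonies at a bead's surface may shed cells, especially during vortexing. Any that multiply would use some of the shared carbon, which could lower the plateau but would not generate the increase. The scored colonies still grew from physically separated founders.

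The nearly flat controls show that the added substrates, rather than agarose or stored reserves, supported the growth, and an early plateau is expected with only 0.1 mM carbon.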